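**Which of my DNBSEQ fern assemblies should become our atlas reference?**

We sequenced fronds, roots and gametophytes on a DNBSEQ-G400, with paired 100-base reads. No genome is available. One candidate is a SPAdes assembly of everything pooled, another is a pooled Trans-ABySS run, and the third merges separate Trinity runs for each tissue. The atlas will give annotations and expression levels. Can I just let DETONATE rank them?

**Best answer**

I wouldn't. DETONATE's RSEM-EVAL mainly credits completeness, so your merged set could do well while carrying repeated and misjoined transcripts. The size penalty is an unreliable guard. Switching to TransRate alone would tilt things toward tidy but possibly fragmented assemblies. These preferences come from the scoring, so a different short-read instrument won't remove them.

Drop contigs under 200 bases everywhere and give both programs the same read pairs. The orders may be nearly reversed, though reports are inconsistent and settings matter, so look at your own.

Break any disagreement with two comparisons. Get intact-gene recovery from complete BUSCOs and plant proteins covered almost end to end by one contig. Get relative redundancy from duplicated BUSCOs and TransRate's uncovered bases. Keep all four BUSCO categories separate.

For an atlas, my untested rule of thumb is to eliminate clearly broken or incomplete sets, then choose the least redundant among similarly complete ones. If only the merge is complete enough, cluster it and reassess, accepting a poorer RSEM-EVAL score if duplicates decline and whole genes survive. Check contigs matching unrelated proteins for chimeras, and report both scores and your compromise.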